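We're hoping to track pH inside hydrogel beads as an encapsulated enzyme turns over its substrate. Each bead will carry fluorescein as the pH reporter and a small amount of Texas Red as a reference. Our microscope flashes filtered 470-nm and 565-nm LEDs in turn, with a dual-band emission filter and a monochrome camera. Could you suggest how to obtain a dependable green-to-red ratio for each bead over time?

Most people would divide each blue-lit frame by the next yellow-lit one and trust the denominator to contain only Texas Red. Your emission filter, though, admits fluorescein's light in both. The SOLIS-565C used for protein sensor imaging has a secondary band near 425 nm that can leak past a 560/14 filter, and your LED may behave similarly. It is uncertain whether such leakage is enough to matter, but it could make your reference vary with pH.

Add a 450-nm longpass to the illumination path as an affordable precaution. Make fluorescein-only beads and undyed beads, and image both under each LED at assay settings and across your pH range. Subtract the undyed readings, then multiply the control's F565/F470 by your assay beads' green signal.

If the result is appreciable beside Texas Red, measure with and without the longpass. A decrease exceeding ordinary transmission loss shows violet leakage, so retain the filter. No such decrease means examining direct excitation and the undyed beads' match. If the result is negligible, use the background-subtracted red frames as your denominator.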